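When you search positive-mode Orbitrap MS/MS spectra of acyl amide lipids against public repositories with the fast search tool FASST, most hits fail a 0.7 cosine cutoff once they are scored against the raw spectra. Expect only about one hit in twelve to pass, though that figure rests on little evidence. Counting straight from the search output therefore gives a far larger total than counting raw-spectrum matches. Whether other compound classes, instruments or search tools lose as much isn't established, so check any such search before counting.

The cause of the drop is unknown, and the rejected hits aren't necessarily wrong identifications. Rescoring tells you which hits meet your cutoff on raw data, but whether it improves identification accuracy isn't established.

A workable approach is to rescore every hit. Use the universal spectrum identifiers to get each query–hit pair's raw cosine from the GNPS spectrum resolver, with settings that match the search. Count failed retrievals separately from low scores. Filter on the raw cosine before joining the metadata and counting.

Workable settings are precursor and fragment search tolerances of 0.02 Da, a raw cosine above 0.7, and at least three matched ions. Spectra with very few fragments, as with some sodium adducts, can't always meet that minimum. For these, two ions with manual inspection is workable within individual data sets.

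For a quick check of whether your search is affected, rescore a random subset first. If nearly all pass, your overall total holds, though this says little about compounds or sample types that the subset barely covers.

Report the counts before and after rescoring, and see whether your conclusions change. Compare survival across queries and sample types rather than assuming that one correction factor fits them all.

Surviving matches remain putative, because isomers and other structures can give similar spectra. Confirm important ones against standards run under identical conditions. Retention time within 0.1 minutes and collision cross section within 2% are workable criteria. A missing match doesn't prove that a compound is absent.

Count directly from the search output only when you have checked that the hits behind that count hold on raw spectra. Otherwise, rescore every hit first.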